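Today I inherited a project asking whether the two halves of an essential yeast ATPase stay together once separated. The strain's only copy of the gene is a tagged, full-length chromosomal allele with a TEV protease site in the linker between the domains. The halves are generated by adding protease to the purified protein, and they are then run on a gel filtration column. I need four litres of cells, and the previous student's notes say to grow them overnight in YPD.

Does working with halves rule out rich medium? It would if the cells lived on two overlapping gene fragments carried on separate plasmids, because recombination could restore the gene and the faster cells could take over. I would then keep selecting for both markers. Here the gene is already whole, and the cut happens in a tube after purification, so growth has nothing to undo. I will grow the four litres in YPD, purify the protein, confirm cleavage on a gel and see whether the halves elute together.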